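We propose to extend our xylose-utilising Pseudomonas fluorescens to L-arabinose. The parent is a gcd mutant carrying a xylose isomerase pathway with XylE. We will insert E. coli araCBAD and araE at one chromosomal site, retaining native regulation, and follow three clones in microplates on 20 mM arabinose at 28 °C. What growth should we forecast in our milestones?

Before promising a figure, note that you are reinforcing uptake without a gentler design for comparison. Many processes perform best at moderate drive and decline beyond it. In yeast, for instance, two strong DNA nicks flanking a gene array can add fewer repeats than an unequal pair, possibly because coincident breaks spoil repair.

Your excess could be AraE. If so, expect long, scattered lags, followed by a respectable rate that belongs to mutants and falsely validates the construct.

In P. taiwanensis carrying XylE, araE can impair arabinose growth despite single-copy insertion and native control, probably by overexpression, while araCBAD alone works well. Results differ between laboratories, and for your species I can only suspect it. Please make araCBAD the lead design and the araE version a comparison. Follow both on arabinose and glucose for up to a week, with separate milestones for lag and rate. Should cultures start late, sequence their cassettes and rebuild any recurring change in the parent before raising expression.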